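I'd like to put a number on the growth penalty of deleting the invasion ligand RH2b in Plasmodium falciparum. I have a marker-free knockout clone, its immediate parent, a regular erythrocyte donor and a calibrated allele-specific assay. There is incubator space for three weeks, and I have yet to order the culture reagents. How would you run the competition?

The burden of a drug-selection cassette would be most people's first concern, but your clone has none.

Think instead about asking for "a number". A growth penalty is always measured against some background of nutrients and handling, and can change when that background does. An ordinary purchasing decision may thus quietly determine the answer.

In your case that decision is the supplement. Most of us would order AlbuMAX by habit, yet it can mask nearly all of the cost that an EBA-140 knockout pays in human serum. Why remains an open question, and RH2b need not follow suit, but you could seriously underrate your ligand without any sign of trouble.

Order both, since an invasion knockout's cost can differ greatly between them, and get enough to stay with one lot of each. Supplement a shared RPMI base with either 0.5% AlbuMAX II or 10% non-immune serum compatible with your donor. After two cycles of separate adaptation to each medium, mix synchronized rings equally and run replicate wells of both arms together. Sample at the start and each cycle for seven cycles. Report the decline per cycle in the knockout's log odds for each supplement, and test whether the two differ.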